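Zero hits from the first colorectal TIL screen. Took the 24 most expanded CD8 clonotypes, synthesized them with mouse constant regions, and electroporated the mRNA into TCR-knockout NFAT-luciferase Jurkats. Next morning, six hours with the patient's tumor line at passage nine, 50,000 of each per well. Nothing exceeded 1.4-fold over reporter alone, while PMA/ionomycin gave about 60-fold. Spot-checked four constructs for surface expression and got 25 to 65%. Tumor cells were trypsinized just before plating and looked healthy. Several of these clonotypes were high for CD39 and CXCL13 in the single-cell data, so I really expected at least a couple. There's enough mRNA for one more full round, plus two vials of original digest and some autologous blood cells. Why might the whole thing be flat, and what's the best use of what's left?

My first suspect is reporter sensitivity, particularly if your Jurkats lack added CD8, which many tumor-reactive TCRs need. PMA/ionomycin bypasses the receptor, so you haven't yet shown that an introduced TCR can signal. Next come low HLA or antigen loss in the cultured line. All 24 being bystanders is less likely given CD39 and CXCL13, and trypsin is unlikely to explain it.

Hold the mRNA and digest while you run a known class I TCR in the same format against titrated peptide and an endogenously presenting line. Stain for CD8 and add CD8αβ if missing. Also check tumor class I with and without 48 hours of IFN-γ at about 200 U/mL. If it stays absent, suspect B2M loss. HLA typing against blood can reveal haplotype loss that staining misses.

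Once the control works, test against untreated line, IFN-γ-treated line, digest and autologous blood cells as the negative, with an anti-CD3 well per construct. Thaw one digest vial, check its viable tumor content, and prioritize the CD39/CXCL13 clonotypes if cells are short. Keep the second for confirmation with class I blockade.

Digest-only hits would suggest the line no longer represents the tumor. If everything stays flat with good controls, choose new clonotypes by CXCL13 and CD39 rather than expansion.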